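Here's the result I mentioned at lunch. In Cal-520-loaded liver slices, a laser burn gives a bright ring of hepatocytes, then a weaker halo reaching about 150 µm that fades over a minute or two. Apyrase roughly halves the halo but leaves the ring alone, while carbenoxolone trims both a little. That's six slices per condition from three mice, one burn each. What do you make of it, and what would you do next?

The ring is probably calcium entering damaged cells, while the halo partly reflects released ATP acting on P2Y receptors. Carbenoxolone's small effect says little about gap junctions, since it also blocks pannexins.

Next I'd burn unloaded slices at identical settings, with and without apyrase. Liver is rich in flavins, so some of the halo could be metabolic autofluorescence, which might also respond to apyrase.

If those stay flat, test the remaining halo with apyrase plus carbenoxolone, and separately with 100 µM suramin, since apyrase may miss ATP within the tissue. Include heat-inactivated apyrase as a control. Brief calcium-free perfusion should weaken an influx-driven ring while initially sparing store release.

Analyse by mouse, since your n is three, and add two or three animals before trusting the carbenoxolone effect.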